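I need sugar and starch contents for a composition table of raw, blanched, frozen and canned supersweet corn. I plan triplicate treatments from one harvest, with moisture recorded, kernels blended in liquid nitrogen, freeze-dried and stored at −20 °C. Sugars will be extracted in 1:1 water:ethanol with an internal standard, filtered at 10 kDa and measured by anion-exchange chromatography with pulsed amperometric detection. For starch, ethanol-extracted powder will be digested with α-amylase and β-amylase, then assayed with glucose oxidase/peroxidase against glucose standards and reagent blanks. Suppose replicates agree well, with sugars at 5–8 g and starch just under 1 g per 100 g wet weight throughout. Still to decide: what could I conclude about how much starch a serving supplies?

My first thought is that low starch makes sense, because supersweet corn is defective in starch synthesis and accumulates sugar. Still, just under 1 g per 100 g is low against my rough expectation of a few grams, so I need to ask whether my digest and standards present the same thing to the assay.

The standards are free glucose, which is what glucose oxidase detects. But α-amylase produces mostly maltose, short oligosaccharides and branched dextrins, while β-amylase releases maltose. Neither cleaves the α-1,6 branches, and I have no amyloglucosidase or α-glucosidase to finish the conversion. Most of the digested starch will therefore be invisible. Unless an enzyme preparation happens to contain substantial glucose-releasing activity, I could be low severalfold. Glucose standards bypass digestion and reagent blanks only remove background, so neither corrects this. Replicates would agree because they share the same loss. I cannot assume it cancels between treatments either, since heating gelatinises starch and changes its accessibility.

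Could the sugar analysis be similarly distorted? Aqueous ethanol extracts these small sugars well, they pass a 10 kDa filter, and chromatography separates them for individual calibration, with the internal standard tracking handling losses. Values of 5–8 g are plausible, and I see no comparable fault there. Any glucose left in the extracted powder would raise apparent starch, but would not make that measurement valid.

I therefore cannot conclude that a 100 g serving supplies under 1 g of starch. It probably supplies appreciably more, and these readings give me no correction factor. I would reassay the stored, ethanol-washed powder with full gelatinisation, thermostable α-amylase and then amyloglucosidase, including sample blanks and a known maize starch carried through both methods. I would multiply the released glucose by 0.9 and convert to wet weight before entering any starch value in the table.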